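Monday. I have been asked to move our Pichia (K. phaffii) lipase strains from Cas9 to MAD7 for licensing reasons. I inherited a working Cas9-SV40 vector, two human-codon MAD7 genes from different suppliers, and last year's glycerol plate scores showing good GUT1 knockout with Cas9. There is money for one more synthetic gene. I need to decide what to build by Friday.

My instinct is to swap only the nuclease, but keeping the SV40 localization signal could lose me nine-tenths of my knockouts or more. I'll give each MAD7 gene one C-terminal signal from the yeast's own Set7 protein and build SV40 partners alongside. Should I buy a Pichia-optimized gene? I can't count on it, since that can suppress both editing and colony numbers. Signal and coding sequence interact, and the evidence favoring Set7 is narrow, so I'll compare all four plasmids with one GUT1 guide, counting transformants and glycerol-defective clones.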